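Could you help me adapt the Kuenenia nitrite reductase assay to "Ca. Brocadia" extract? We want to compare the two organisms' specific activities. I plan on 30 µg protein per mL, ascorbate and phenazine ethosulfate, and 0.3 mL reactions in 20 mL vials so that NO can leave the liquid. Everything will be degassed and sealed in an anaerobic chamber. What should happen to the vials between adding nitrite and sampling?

Most people would ask first about air getting in during setup, but your chamber takes care of that.

What I would watch is the temptation to extend a good explanation. When one way of moving gas out of a liquid improves a reaction, a second way looks equally safe. But two operations that share a purpose needn't share their side effects, and the explanation for the first says nothing about what else the second does.

Your first operation is enlarging the headspace, which raises activity, probably by relieving NO inhibition. The natural second is shaking, and in Kuenenia assays that lowers activity. The evidence is thin and nobody knows why it happens, so for Brocadia it is only a suspicion. If Brocadia responds likewise, you would underestimate both rates. If the two respond unequally, you could mistake a difference in tolerance of shaking for a difference in enzyme content.

Make static incubation your starting point, at 30 °C in the dark for two to four hours. Dilute extract turns over slowly, and NO should clear a layer about a millimeter deep within minutes, so there may be little for mixing to improve. Since the organism is new to the assay, first divide one Brocadia reaction mix into standing and shaken replicates, with identical headspace and enzyme-free blanks for each treatment. Compare the blank-corrected slopes over the period when nitrite falls linearly. Unless the shaken set is clearly faster, leave all subsequent vials standing.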